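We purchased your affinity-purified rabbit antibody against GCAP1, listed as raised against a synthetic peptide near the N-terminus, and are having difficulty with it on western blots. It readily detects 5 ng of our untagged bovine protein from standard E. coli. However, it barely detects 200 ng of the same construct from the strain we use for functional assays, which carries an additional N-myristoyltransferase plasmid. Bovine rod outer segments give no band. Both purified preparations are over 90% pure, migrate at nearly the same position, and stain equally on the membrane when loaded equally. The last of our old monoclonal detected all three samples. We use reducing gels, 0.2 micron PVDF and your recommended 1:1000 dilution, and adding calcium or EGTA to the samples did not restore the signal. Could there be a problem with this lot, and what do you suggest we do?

A faulty lot is unlikely. Your results strongly suggest that this antibody recognizes the unmodified N-terminus of GCAP1 and binds poorly once the protein is myristoylated. Standard E. coli cannot add myristate, whereas your coexpression strain does, and native GCAP1 in rod outer segments is also N-acylated. The faint signal at 200 ng may simply be a small unmodified fraction.

Detection of 5 ng shows that the antibody is active, and your membrane staining and monoclonal results rule out loading and transfer. Another lot against the same peptide would probably behave similarly. The amide-linked myristate also survives boiling, reduction and hydroxylamine, so changing sample preparation is unlikely to help.

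We suggest the following:

- For native and myristoylated GCAP1, switch to an antibody against an internal or C-terminal region, or one raised against full-length protein. Look for validation on retina, bovine reactivity and no cross-reaction with GCAP2. Your old clone is the safest choice if its supplier or originating laboratory still has it.
- Test the replacement on 1, 5 and 25 ng of each recombinant preparation, alongside 10 to 20 micrograms of rod outer segments. The two preparations should give matching signals. Include whole retinal extract if possible, since GCAP1 can wash out during outer segment isolation.
- To confirm the modification, measure the intact mass of both preparations. Myristoylation adds 210 Da, and the spectrum will also give an estimate of how much unmodified protein remains.
- Until you have a replacement, quantify purified protein by absorbance or Coomassie staining, as this antibody would greatly underestimate the myristoylated form. It may still be useful for checking batches for residual unmodified protein.

Please send us your lot and order numbers with the blot images, so that we can check the exact immunogen position, review the product listing and discuss replacement or credit options with you.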